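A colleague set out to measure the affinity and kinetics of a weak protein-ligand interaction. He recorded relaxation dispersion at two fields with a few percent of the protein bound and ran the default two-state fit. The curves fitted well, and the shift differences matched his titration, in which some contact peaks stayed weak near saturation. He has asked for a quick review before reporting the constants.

Correct shifts do not validate the population. Those weak peaks suggest exchange among bound conformations, which raises bound R2. A default equal-R2 fit responds by underestimating occupancy and overestimating Kd. Tenfold errors are possible, though how often is unknown, so he should compare against the titration Kd.

Using that Kd and total site and ligand concentrations P and L, he should fix occupancy at [S − √(S² − 4PL)]/(2P), with S = P + L + Kd. He should then refit with independent free and bound R2 values and report both models' off-rates.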